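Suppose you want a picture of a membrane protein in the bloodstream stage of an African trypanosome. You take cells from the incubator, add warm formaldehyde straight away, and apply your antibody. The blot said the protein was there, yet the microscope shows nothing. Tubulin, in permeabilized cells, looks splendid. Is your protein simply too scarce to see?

You cannot conclude that yet. These cells wear a dense coat of variant surface glycoprotein, and fixing at 37°C seems to stitch it shut over shorter proteins. Triton dissolves lipids, so the stitches survive it. Tubulin stains regardless.

Remember the order: chill, wash, then fix. Dilute into five volumes of ice-cold buffer containing glucose, spin and wash cold, and give the cells 10 minutes in 3% paraformaldehyde at 0°C. Room temperature is no substitute. Few proteins have been examined this way, so compare warm and cold fixation for yours.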